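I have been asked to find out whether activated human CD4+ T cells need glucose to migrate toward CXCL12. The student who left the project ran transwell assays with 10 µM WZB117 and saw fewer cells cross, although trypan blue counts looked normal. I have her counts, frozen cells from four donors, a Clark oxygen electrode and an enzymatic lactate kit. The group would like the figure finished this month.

That 10 µM dose stands out. In these cells, WZB117 can depress oxygen consumption from 1 µM, yet stops glycolysis only near 100 µM. Her cells could exclude dye and still migrate poorly because respiration was impaired. Labs disagree about this effect, so I need my own measurements.

I will suspend cells in glucose-free medium with glutamine, record a baseline oxygen slope, and give separate aliquots vehicle or 1, 5, 12.5, 25, 50 or 100 µM. Any slowing over the next 25 minutes cannot come from blocked glucose entry. Then I will add 1 g/L glucose and follow lactate, confirming that 4.5 g/L 2-deoxyglucose halts its accumulation.

Glycolytic inhibition is 1 − (lactate production with drug/production with vehicle). Retained respiration is the last pre-glucose slope over baseline, divided by vehicle's ratio.

I need strong inhibition with respiration and viability inside the vehicle range across donors, including under transwell conditions. Probably no dose will manage that. In that case I will measure migration with glucose removed and then restored.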